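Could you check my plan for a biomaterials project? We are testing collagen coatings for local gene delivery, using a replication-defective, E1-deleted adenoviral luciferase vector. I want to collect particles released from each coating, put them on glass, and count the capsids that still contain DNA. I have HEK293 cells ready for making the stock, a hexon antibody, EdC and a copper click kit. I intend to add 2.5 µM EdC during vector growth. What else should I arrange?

The usual approach is EdC followed by a fluorescent azide, but EdC does not usefully label adenoviral DNA in HEK293 cells. Your vector would grow, yet full capsids would probably look empty.

Make the stock with 5-vinyl-2′-deoxyuridine (VdU), and detect it with acridine orange–6-methyl-tetrazine (AO-6MT). This probe intercalates into DNA, which greatly speeds the reaction, so do not substitute an ordinary tetrazine dye.

1. On HEK293 coverslips, titrate VdU up to 50 µM. Require signal that overlaps viral DNA-binding protein and exceeds that of infected cells given probe alone. Compare infectious yield with unlabeled cultures.
2. For the stock, keep VdU present from 4 hours after infection until harvest.
3. Bind purified particles to polylysine coverslips, fix, quench, and immunostain hexon in far-red.
4. Apply fresh 50 µM AO-6MT in PBS for 4 hours at 37°C, without copper or heat opening.

Before testing coatings, divide click-positive hexon spots by all hexon spots, setting the threshold with identically stained unlabeled particles. Without that baseline, you could mistake incomplete labeling for DNA loss.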